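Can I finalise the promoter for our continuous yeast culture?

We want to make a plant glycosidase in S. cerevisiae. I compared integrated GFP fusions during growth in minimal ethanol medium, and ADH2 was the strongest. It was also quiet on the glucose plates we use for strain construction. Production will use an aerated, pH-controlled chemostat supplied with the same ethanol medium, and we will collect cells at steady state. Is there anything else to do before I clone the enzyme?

Go ahead with ADH2. Your reporter measurements are a reasonable guide to this process.

An ethanol ranking becomes misleading when someone applies it to a minimal-medium glucose batch and expects strong expression once the sugar has gone. Those cells have to pass through the diauxic shift and then live on their own ethanol, and ADH2 can remain weak under those conditions. Your vessel receives ethanol continuously, and you collect cells that are growing steadily on it. Production never depends on recovery from glucose exhaustion, so there is no reason to switch to a promoter chosen for its timing in a batch.

Put the glycosidase behind the same promoter fragment, keeping the terminator and integration site you tested. Set the dilution rate comfortably below the producing strain's maximum growth rate on ethanol, and allow about five vessel volumes to pass. Check that biomass, residual ethanol and enzyme activity are stable across successive samples. Keep monitoring activity during long runs, as you would with any construct, because cells that produce less can gradually take over.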